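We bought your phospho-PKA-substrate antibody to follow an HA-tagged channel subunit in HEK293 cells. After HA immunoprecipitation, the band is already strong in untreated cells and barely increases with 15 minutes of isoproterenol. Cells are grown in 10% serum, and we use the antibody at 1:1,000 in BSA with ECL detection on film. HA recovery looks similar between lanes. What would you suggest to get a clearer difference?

Start by lowering the basal signal and checking that the film isn't saturated. Serum can sustain phosphorylation by PKA and by related kinases whose sites this antibody also recognizes. Incubate the cells in serum-free medium for 4 hours, or 0.5% serum overnight. Load a twofold dilution series and take shorter exposures, or use a digital imager, since film easily flattens real differences. Your dilution and BSA are fine.

You may also be missing the peak, because the isoproterenol response in HEK293 cells fades quickly. Try freshly prepared 1 µM isoproterenol for 2, 5 and 15 minutes, then lyse cold with phosphatase inhibitors. Include 10 µM forskolin plus 100 µM IBMX for 10 minutes as a positive control, and blot the inputs for phospho-VASP Ser157 or phospho-CREB.

If only forskolin increases the channel signal, receptor stimulation is limiting, so add IBMX or coexpress the beta-2 adrenergic receptor. If the inputs respond but the channel doesn't, transfect less DNA and pretreat with 10 µM H89 for an hour. A drop suggests high basal PKA phosphorylation, while no change suggests a constitutive site is masking the response. In that case, use site mutants or a site-specific antibody.

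If the subunit runs near 50 kDa, include an untransfected immunoprecipitate to exclude IgG heavy chain.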